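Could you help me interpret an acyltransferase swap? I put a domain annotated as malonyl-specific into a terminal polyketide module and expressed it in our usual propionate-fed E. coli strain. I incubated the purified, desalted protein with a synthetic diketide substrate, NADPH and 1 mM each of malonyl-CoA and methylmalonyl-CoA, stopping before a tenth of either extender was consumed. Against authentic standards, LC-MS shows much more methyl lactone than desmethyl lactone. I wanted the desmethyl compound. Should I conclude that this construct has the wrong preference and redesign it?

Take the molar product ratio as your module's selectivity under these assay conditions. It favours methylmalonyl-CoA, so redesign is justified.

The working relationship is desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], with S describing the whole module. Reading the ratio directly goes wrong when products form inside propionate-fed E. coli, where methylmalonyl-CoA is boosted and malonyl-CoA is scarce. There, one adds the malonate importer MatC and ligase MatB and feeds malonate before judging a domain. Your products came from purified protein given equal concentrations of both extenders, and little of either was used. The supply term is close to one, and the expression culture's feed does not enter into it. Adding matBC to that strain would tell you nothing more.

I would proceed in the ordinary way.

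1. Convert each peak to a molar amount using its own standard curve, then divide desmethyl by methyl to estimate S. If the desmethyl peak is below the quantification limit, report an upper bound.
2. Repeat with an independent protein preparation, including routine blanks without enzyme and without diketide. Report the variation together with substrate concentrations and reaction time.
3. Assay the unswapped module alongside it. Its ratio shows whether your swap changed the preference at all, and its rate shows how much activity the swap cost.
4. Build alternatives with another malonyl-specific donor or different domain boundaries. Check their solubility and size-exclusion profiles before comparing activity.
5. Run those proteins through the same assay, and advance the ones that combine a preference for malonyl-CoA with a useful rate of desmethyl lactone formation.

Keep your conclusion at the level of the hybrid module. Product formation includes condensation and later steps as well as extender loading, so this result alone does not show that the donor domain was misannotated. It does show that your present construct prefers the extender you did not want.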